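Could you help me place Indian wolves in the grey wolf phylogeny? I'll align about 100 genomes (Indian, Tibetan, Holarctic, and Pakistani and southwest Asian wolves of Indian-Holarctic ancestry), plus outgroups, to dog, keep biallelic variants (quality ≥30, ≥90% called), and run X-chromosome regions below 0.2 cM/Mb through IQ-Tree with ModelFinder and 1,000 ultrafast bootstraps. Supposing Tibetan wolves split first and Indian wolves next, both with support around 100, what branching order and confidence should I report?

Let's follow a variant that arose on the Indian lineage through to your support value. It passes into Indian wolves, but also into your Pakistani and southwest Asian wolves, where it sits alongside Holarctic variants. Mapping to dog may lose a few divergent reads, but wolves are so close to dog that this is unlikely to reorder the branches. Your quality filters keep the variant regardless of how it reached its carrier.

Selecting low-recombination X regions helps, because introgressed DNA tends to be purged there. However, that depends on selection against foreign ancestry, which may be weak between wolf populations. Your mixed animals can still carry long Indian and Holarctic blocks.

IQ-Tree must then give each of those mosaics one position. They will tend to fall between Indian and Holarctic wolves, and the variants they share with each favour drawing those groups together. That leaves Tibetan wolves outside, which is exactly your supposed result, even if Indian wolves really split first. The pull only has to outweigh the variants on the probably short branch between the two oldest splits, so with several admixed genomes it could well be large enough.

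Finally, the bootstrap resamples sites as though they were independent, although yours lie in relatively few linked blocks. It also reproduces any systematic pull, so a wrong order can score 100.

I would report Indian and Tibetan wolves as deeply divergent lineages outside the Holarctic group, with their order unresolved by this tree. Rerun it without the Pakistani, southwest Asian and any other demonstrably admixed wolves, then compare the three possible arrangements across windows, resampling whole blocks. Indian wolves may well move to the first split, in which case I would prefer that tree and report its sensitivity to sampling. Claim that Tibetan wolves split first only if that order survives.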